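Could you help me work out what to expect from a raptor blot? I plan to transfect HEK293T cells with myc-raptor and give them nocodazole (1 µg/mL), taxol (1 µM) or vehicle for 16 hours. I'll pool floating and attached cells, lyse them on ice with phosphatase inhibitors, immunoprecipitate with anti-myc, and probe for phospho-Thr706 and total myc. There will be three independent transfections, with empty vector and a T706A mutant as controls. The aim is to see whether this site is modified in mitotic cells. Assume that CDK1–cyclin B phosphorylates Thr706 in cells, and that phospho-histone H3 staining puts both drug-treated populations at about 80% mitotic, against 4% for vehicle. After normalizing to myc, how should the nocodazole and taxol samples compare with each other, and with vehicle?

Nocodazole depolymerizes microtubules and taxol stabilizes them, but both keep the spindle assembly checkpoint engaged. Cyclin B therefore escapes rapid degradation, and cells arrest with high CDK1 activity. Phosphorylation of a CDK1 site should follow the mitotic fraction, whichever drug caused the arrest.

Could 16 hours of arrest also activate stress kinases that act on Thr706? It could, but to overturn the comparison they would have to rival CDK1 at this site and respond very differently to the two drugs. Nothing here suggests that, and a shared contribution would only add to an increase that CDK1 already produces.

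Expect nocodazole and taxol to give similar phospho-Thr706 to myc ratios, both well above vehicle. Going from 4% to 80% mitotic cells implies roughly a 20-fold rise if the site is modified only in mitosis, and less if there is interphase phosphorylation or antibody background. Vehicle should be faint, T706A should show myc with essentially no phospho-signal, and empty vector should show neither band.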